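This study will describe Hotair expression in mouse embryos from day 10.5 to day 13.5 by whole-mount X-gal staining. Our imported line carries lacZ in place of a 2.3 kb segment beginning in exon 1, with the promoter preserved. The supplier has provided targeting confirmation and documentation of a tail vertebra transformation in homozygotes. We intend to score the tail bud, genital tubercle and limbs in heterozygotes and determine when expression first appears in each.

We predict little or no specific staining. This near-complete design gives the phenotype without reporting, whereas the less complete Hotair replacement from exon 2 reports faithfully. After confirming breakpoints, we will stain about five day 12.5 heterozygotes for up to 24 hours with wild-type littermates and a proven lacZ line. Scoring will include absent staining. Blank heterozygotes, with a stained control and RNA present in matched wild types, will count as probable reporter failure. We will then map onset by in situ hybridization and reserve the deletion for phenotyping.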